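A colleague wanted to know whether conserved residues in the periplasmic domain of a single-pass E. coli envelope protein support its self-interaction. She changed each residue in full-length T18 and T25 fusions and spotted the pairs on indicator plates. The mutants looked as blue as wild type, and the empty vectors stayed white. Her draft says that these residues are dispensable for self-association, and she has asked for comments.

Almost anyone would begin with full-length fusions, since they keep the domain in its natural compartment. They are good for detecting an interaction, but can remain fully positive after it has been weakened. Reporter saturation through anchoring and bridging by endogenous partners are both possible reasons. The word "dispensable" is therefore premature.

She should repeat the screen with the anchor removed. The new insert should run from the outer end of the transmembrane helix through the entire periplasmic region, with each tag on the N-terminal side. It should carry no secretion signal, because cytoplasmic expression is the aim. This assumes that the helix does not drive association and that folding needs no periplasmic disulfide or cofactor.

After confirming a robust wild-type signal, she can retest each mutation in both partners. Any that fades while remaining intact on a blot is a likely interaction defect, whatever her first plates showed.

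How widely this works is still uncertain. Before rewriting, she should test mutants from both color classes by cysteine crosslinking of the complete protein in cells.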